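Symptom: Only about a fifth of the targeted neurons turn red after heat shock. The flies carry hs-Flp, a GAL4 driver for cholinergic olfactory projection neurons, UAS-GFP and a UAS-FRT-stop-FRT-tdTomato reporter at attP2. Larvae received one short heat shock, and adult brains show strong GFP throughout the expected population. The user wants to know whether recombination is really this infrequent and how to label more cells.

Diagnosis: Red counts can mislead when the reporter lies within a gene that the target cells keep silent, such as Gad1 in cholinergic neurons. This reporter is at attP2, a well-characterised permissive landing site, so take the low count as low recombination.

Remedy: Lengthen or repeat the heat shock, and check that the vials reach 37 °C. For each brain, divide double-positive cells by GFP-positive cells, then choose the treatment that gives the coverage you need. There is no need for a separate cross to a broad driver.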